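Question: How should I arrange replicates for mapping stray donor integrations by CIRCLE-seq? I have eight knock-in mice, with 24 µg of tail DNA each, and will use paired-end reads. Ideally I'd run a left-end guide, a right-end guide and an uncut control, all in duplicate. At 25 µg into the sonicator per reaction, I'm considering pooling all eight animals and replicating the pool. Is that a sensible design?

Best answer: You are redesigning the experiment around a conversion rate that you haven't measured. A protocol's starting amount is simply the product needed divided by the yield its authors expected. If a different technique raises that yield, the compromises made to meet it may be unnecessary.

What each reaction really needs is 250 ng of circles, and 25 µg is the cost at 1% recovery. Pooling to pay it would dilute an insertion unique to one mouse eightfold, and the reads would no longer identify its carrier. You might miss it in both replicates and think the animals clean.

The fragmentation method can change that cost substantially, so try enzymes before pooling or taking more tail. One unproven explanation is that sonication leaves ends that resist adapter ligation. Enzymatic recovery can reach roughly 7%, but support is limited and yours may differ.

Get spare tail DNA extracted like your samples, in buffer without EDTA. Choose a digestion time that averages 300 bp, process 3.5–4 µg, and measure the circles left after Plasmid-Safe DNase. Your six reactions need 1.5 µg of circles per mouse, which means recovering about 6.3% of 24 µg. If the pilot achieves that, keep the mice separate and run your duplicates. Otherwise, divide 1.5 µg by your measured recovery and collect only the shortfall.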